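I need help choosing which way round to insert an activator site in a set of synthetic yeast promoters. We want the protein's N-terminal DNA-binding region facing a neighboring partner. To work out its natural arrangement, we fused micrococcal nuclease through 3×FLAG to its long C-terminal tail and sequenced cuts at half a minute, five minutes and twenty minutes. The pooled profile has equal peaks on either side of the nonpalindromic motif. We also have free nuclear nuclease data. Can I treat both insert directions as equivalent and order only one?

Those data do not establish equivalence. A flexible tail can let the nuclease visit both flanks even when the activator always binds one way. The most useful next experiment is to move the enzyme to the other end.

First, construct an N-terminal fusion, since that terminus is probably held closer to DNA. Keep about 33 mostly hydrophilic residues, including 3×FLAG, between enzyme and activator, and use that spacer if you tag the partner too. Trimming your existing linker to eight is unlikely to help because the tail probably dominates its reach. In other fusions, such trimming can stop cleavage altogether, perhaps because the enzyme no longer touches DNA.

Second, check expression and digest both fusions and the control for about 30 seconds. If the new protein is present but does not cut, try more linker before deciding that it cannot bind.

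Third, stop pooling times. Identify sites from the half-minute libraries, and restrict the direction analysis to motif matches at p < 0.001. Weak matches can dilute asymmetry. Do not borrow late, poor-motif sites for your promoters without independent binding evidence, as they may be bystander cuts in accessible DNA.

Fourth, flip sites so that all motifs read the same way, and average fragment ends base by base across 100 bp. Normalize by multiplying by genome size and dividing by mapped fragments, then subtract the control after identical treatment.

Fifth, verify that known targets stand well above random regions and inspect the flanks. If one dominates, it suggests where the tagged end lies relative to the motif. Point that side toward the partner in your lead design, keeping a reversed site as a reporter control.

Evidence for swapping termini is slim, so success is not guaranteed. If both fusions cut symmetrically, order both directions and let reporter activity decide.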